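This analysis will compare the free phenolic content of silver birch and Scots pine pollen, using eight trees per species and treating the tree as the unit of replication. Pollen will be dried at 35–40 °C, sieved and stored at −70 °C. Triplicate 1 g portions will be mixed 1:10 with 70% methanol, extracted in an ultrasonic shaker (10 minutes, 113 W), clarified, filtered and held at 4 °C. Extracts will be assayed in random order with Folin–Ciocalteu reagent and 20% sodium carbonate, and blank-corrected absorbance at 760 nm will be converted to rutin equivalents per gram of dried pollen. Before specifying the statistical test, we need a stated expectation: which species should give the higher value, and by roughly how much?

Ten minutes of sonication will leave many pollen grains unbroken, which raises the question of whether we will be comparing ease of extraction. Free phenolics, however, lie largely in the pollen coat and outer wall, and aqueous methanol reaches the interior through the apertures. Over distances of tens of micrometres, small solutes diffuse in roughly seconds to minutes. Longer extraction might add modestly to both yields, but to create a severalfold difference it would have to be true that pine retained most of its soluble phenolics while birch released them. That is unlikely, so the extraction will stand as specified.

We expect silver birch to give the higher value, by roughly two- to fourfold, since its pollen is rich in flavonol glycosides and hydroxycinnamate conjugates, whereas much of pine pollen's mass is insoluble wall and air-sac material. The direction is more certain than the size. We will average each tree's triplicates, compare log-transformed rutin equivalents by a two-sided Welch's t-test with eight trees per species, and report the birch-to-pine ratio with its 95% confidence interval.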